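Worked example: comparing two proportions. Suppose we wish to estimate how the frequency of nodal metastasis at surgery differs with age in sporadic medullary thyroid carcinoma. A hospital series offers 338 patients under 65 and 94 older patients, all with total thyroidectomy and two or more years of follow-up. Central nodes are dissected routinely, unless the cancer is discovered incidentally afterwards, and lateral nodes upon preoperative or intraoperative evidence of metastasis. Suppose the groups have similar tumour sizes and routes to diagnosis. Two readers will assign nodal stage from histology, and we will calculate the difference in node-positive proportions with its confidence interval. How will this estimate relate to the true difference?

My first thought is that histology can only find metastases in nodes that were removed. If surgeons dissected less often in older patients, that group would look less often node-positive even with identical disease.

How much room is there for that here? Central dissection is routine at any age, and the exception, incidental discovery, should be about equally common because routes to diagnosis are similar. Lateral dissection is selective, but lateral disease usually accompanies central disease, so missing it seldom changes a patient from positive to negative. To shift the difference by five percentage points, I would need something like an extra quarter of one group to go undissected, with a fifth of those harbouring metastases. Nothing described suggests an imbalance that large.

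Some small deposits will be missed in both groups, lowering both proportions and perhaps shrinking the gap slightly. That is minor beside sampling error: with 338 and 94 patients and proportions near a half, the 95% interval will be roughly 11 points either side.

I therefore expect the estimate to be close to unbiased for the age difference among such surgical patients, with its confidence interval fairly expressing the uncertainty. I would calculate it as planned.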